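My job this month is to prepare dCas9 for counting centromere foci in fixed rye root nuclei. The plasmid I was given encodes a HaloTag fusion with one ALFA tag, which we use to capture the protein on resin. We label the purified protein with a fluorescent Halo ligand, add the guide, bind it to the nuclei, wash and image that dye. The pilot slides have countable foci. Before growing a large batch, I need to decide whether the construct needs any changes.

ALFA copy number would matter if I were staining the tag with a minibody and a secondary antibody. In that case, six copies at each end would give about twice the brightness of three at each end. Here, though, the light comes from the dye on the HaloTag, and ALFA is only a purification handle. More copies would bring no more dye to a centromere. I will keep the plasmid as it is, make the batch, and check it beside a no-guide slide before I start counting.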